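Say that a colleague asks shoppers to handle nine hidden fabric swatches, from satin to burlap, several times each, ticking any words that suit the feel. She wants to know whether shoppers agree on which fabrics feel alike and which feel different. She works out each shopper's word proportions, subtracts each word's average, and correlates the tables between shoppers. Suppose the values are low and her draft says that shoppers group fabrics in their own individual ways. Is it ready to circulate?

That conclusion needs one more analysis. A shopper who contrasts "sleek" with "scratchy" may divide the swatches exactly as one who contrasts "soft" with "coarse." Subtracting averages leaves those contrasts under separate words. Such mismatches conceal agreement in electrically evoked touch, though the benefit of correcting for them is unproven for handled cloth.

To find out, she should return to each shopper's proportions and calculate the Euclidean distance between every two swatches: the square root of the summed squared differences across words. That gives 36 distances per shopper, without self-comparisons. She should calculate Pearson's r between shoppers' lists, then test these and her word correlations against shuffled swatch labels, both overall and within fabric clusters.

If neither exceeds chance, she should see whether each shopper's two halves of trials agree before claiming individual differences. If distances beat both words and chance, she should rewrite the draft to say that shoppers share a broad grouping, adding that they share finer distinctions if the advantage survives within clusters.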